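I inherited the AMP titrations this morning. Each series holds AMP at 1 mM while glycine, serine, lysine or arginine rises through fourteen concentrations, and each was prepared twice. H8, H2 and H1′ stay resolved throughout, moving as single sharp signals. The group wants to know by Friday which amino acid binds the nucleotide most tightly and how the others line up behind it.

Following H8 alone would be quick, but H2 might give another order. Averaging three constants is no cure, since a tiny or almost straight curve can contribute a wild value. What I need is one shared Kd per amino acid, which lets the larger shifts count most.

First I'll track all three protons, noting that none directly probes the phosphate. As a diagnostic, I'll fit each to δ = δ₀ + Δδmax·L/(Kd + L), with L the amino acid concentration. Should Kd approach the AMP concentration P, the fraction becomes [S − √(S² − 4PL)]/(2P), where S = P + L + Kd.

Then I'll inspect every curve for saturation. A straight line gives only Δδmax/Kd, so I can't rank it. Before believing an early plateau or an odd proton, I'll check pH, metal binding and reference drift.

Several hundred refits, each with new starting values and one random point removed, should expose instability. That scatter understates the error, so my intervals will come from a bootstrap.

The main decision follows. If the protons agree, or only small or nearly linear shifts dissent, I'll fit the shared Kd, leaving each proton its own δ₀ and Δδmax, and display the individual values alongside. If large, saturating shifts conflict, I'll report an apparent Kd for each proton. My warning signs are intervals for their log Kd differences that exclude zero, or systematic residuals in their shared fit.

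Next I'll rank about 10,000 bootstrap draws and count how often each amino acid takes each place. I'll also redo the ranking without H8, without H2 and without H1′. Any order that flips gets labeled probe-dependent, with the proton named.

Pooling hasn't been validated for amino acids binding nucleotides, so Friday's report will request a second technique for any comparison we intend to build on.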